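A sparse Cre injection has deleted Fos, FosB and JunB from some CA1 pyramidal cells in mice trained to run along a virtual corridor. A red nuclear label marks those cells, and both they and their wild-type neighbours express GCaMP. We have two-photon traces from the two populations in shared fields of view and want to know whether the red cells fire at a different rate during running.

Most people would first run one spike-inference pipeline on all the cells and compare the groups. To see whether that works, consider how the signal arises.

A cell fires r spikes per second, and each contributes an integrated ΔF/F of a. If these contributions add roughly linearly, the integrated signal per second is S = a × r. Therefore:

r(red)/r(neighbour) = [S(red)/S(neighbour)]/g, where g = a(red)/a(neighbour).

The direct comparison needs g to be near 1. That is doubtful when a Fos reporter sorts CA1 cells into induced and non-induced groups, because induced cells give smaller transients per spike in slices and are probably undercounted.

Here, however, the red label marks a gene deletion. Cells lacking Fos, FosB and JunB give about the same calcium signal per spike as wild-type cells, so g drops out and the signal ratio estimates the firing ratio.

Go ahead with identical settings. Compare running periods within each mouse, and calculate uncertainty across mice. Similar inferred rates can be read as similar firing, within the ordinary limits of imaging.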